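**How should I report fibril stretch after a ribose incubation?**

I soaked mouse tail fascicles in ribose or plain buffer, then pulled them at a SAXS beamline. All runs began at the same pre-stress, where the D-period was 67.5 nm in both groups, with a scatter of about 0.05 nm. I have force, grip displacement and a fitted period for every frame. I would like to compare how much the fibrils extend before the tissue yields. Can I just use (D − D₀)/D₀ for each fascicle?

Fibril strain depends on the starting period as well as the period reached. That matters when glycation shortens D₀, as concentrated methylglyoxal can by 1–2 nm, approaching a native fibril's entire extension to yield. Starting shorter then looks like stretching further, and you would need to compare absolute D.

Your groups both start at 67.5 nm, with very little scatter, so yes, use ordinary strain. Calculate it from each fascicle's own D₀, define yield identically throughout, and report the group difference with a confidence interval.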